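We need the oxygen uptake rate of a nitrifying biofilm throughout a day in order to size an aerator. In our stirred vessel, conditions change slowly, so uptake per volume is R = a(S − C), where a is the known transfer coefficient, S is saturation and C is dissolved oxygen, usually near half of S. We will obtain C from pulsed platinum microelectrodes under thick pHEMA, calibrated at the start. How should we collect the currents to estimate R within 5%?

Each pulse can raise such an electrode's sensitivity by a fraction f, roughly 0.001, despite pauses for oxygen replenishment. After N pulses, apparent oxygen is approximately C(1 + fN), so uptake is underestimated by aCfN. At half saturation, the fractional error in R is therefore fN.

Two-minute readings give N = 720, erasing about two thirds of the uptake by day's end. Requiring fN ≤ 0.05 gives N ≤ 50, so read half-hourly at most, and preferably hourly. This proportionality is provisional, so measure f in protein-free buffer at fixed oxygen and temperature.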